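A marker earns the name "specific" among the populations first surveyed. Used more widely, it may select others, whose properties are then assigned to the intended group.

The PCR used to sort Listeria bacteria into serotypes is accurate for most common strains. Certain 4b and 1/2a strains, however, have lost or gained marker genes and produce the 1/2b pattern. The bands are genuine, so controls pass, and the miscount emerges only with evidence such as serology.

In larval zebrafish, a red reporter is used to count macrophages. At tail wounds it also labels some neutrophils, a different immune cell. Their rounder shape, faster movement and expression of a second reporter give them away. In both cases, the correction comes from characters unrelated to the original marker.

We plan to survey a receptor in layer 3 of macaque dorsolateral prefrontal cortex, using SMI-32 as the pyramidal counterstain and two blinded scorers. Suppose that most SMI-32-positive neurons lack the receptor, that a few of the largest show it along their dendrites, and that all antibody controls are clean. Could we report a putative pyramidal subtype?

SMI-32 corresponds to the band pattern and the red reporter. Its unintended population consists of large multipolar neurons, probably interneurons, although the evidence is limited. Because the receptor picks out so few cells, these neurons could make up the entire supposed subtype. Size offers little reassurance, since SMI-32 staining itself increases with size.

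The overlap does not justify even "putative". Trace the double-labelled dendrites to their cell bodies, and require a pyramidal soma with a dominant apical dendrite pointing to the pia. Stain the same area for the receptor and an independent principal-cell marker, such as neurogranin, without changing the receptor protocol. Write "pyramidal" if both tests support it. If the cells are multipolar and neurogranin overlap is absent, write "multipolar neurons, probably interneurons". Report disagreement as unresolved.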